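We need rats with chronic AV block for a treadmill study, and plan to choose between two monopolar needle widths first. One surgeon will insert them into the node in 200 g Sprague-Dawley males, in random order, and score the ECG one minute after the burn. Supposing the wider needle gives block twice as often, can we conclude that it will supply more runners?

Your score captures what an embedded electrode destroys, but omits the cost of extracting it. Flesh seared onto metal often rips when the metal is removed. Either needle can therefore leave a fatal hole in the heart, and early block in survivors may fade. You could pick a clear winner that delivers almost no rats to the treadmill.

Widening the needle doesn't stop that bleeding, and lasting block needs no insertion. Touch a polished, rounded 0.8 mm wire to the myocardium between the aorta and its adjacent fat pad, and coagulate at 20 W for 5 seconds. Avoid 2 mm tips, which usually cause fatal aortic bleeding. The evidence across labs is mixed, so verify your choice by counting rats alive and blocked at four weeks out of all that had surgery.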